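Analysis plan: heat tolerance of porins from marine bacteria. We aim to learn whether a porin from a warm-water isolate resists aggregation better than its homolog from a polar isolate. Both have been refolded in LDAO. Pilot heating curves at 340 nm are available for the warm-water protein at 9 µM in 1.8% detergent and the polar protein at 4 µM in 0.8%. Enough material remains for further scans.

The pilot curves will not be used to compare species. Although their molar ratios agree, the higher absolute concentrations could favor the warm-water protein. More detergent can apparently outweigh more protein even where micelles are already abundant. Because support for this comes from a single barrel and detergent, we will measure the dependence for each homolog.

1. We will prepare a constant-detergent series of 5, 10, 15 and 25 µM protein in 1% LDAO.
2. We will prepare a constant-ratio series of 2.5, 5, 7.5, 10 and 20 µM protein in 0.5, 1, 1.5, 2 and 4% LDAO, respectively.
3. After assessing folding and oligomers, we will scan at 0.5, 1 and 2°C/min against matching detergent blanks.
4. We will fit sigmoids and plot midpoints separately for the two series, as their slopes may have opposite signs. Traces lacking a transition will receive no midpoint.

The primary outcome will be the midpoint difference across independent refoldings at one shared protein concentration, detergent concentration and heating rate. We will choose a dilute condition where both homologs fold well, complete their transitions and show linear trends.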